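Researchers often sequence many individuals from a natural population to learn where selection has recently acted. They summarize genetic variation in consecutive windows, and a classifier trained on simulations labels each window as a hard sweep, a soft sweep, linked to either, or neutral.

Question 1. How do these patterns arise?

Favored alleles drag haplotypes upward in frequency. Before fixation, a hard sweep leaves one common haplotype among diverse others, resembling a completed sweep's flank.

Question 2. What does training only on completed sweeps do?

Even perfectly centered partial hard sweeps mostly get called linked, and rarely soft.

Question 3. What is the remedy?

Add partial hard and partial soft classes, each with a linked counterpart. This recovers most partial hard sweeps at little cost elsewhere. Results vary across labs, so check both models on held-out simulations.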